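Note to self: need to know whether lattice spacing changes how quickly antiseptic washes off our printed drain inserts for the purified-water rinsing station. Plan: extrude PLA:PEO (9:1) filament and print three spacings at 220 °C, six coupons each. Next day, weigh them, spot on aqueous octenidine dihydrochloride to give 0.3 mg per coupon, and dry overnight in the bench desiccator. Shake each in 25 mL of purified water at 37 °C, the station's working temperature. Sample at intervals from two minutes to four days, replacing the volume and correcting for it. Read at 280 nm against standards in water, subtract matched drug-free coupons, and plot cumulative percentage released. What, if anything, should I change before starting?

Complete release of 0.3 mg into 25 mL gives 12 micrograms per millilitre. Octenidine absorbs strongly near 280 nm, so I expect several tenths of an absorbance unit, with a tenth of the dose still readable. A much smaller load would sink into the blank, and a much larger one would need dilution. I am also far below its solubility in water, so saturation should not flatten the curves, and there are no buffer salts to precipitate it.

Temperature could matter because PEO softens PLA and leaches out. Much hotter water might deform the lattice, while cold water would slow swelling. But 37 °C in purified water is the service condition, so those changes belong in the answer. Anything absorbing or scattering that comes from the polymer, including products of printing at 220 °C, should also appear in the matched blanks.

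A dried surface deposit could come off quickly, with a slower tail from grooves and swollen PEO. Starting at an hour might miss the difference, but two minutes to four days covers the useful range. If every spacing is bare by two minutes, that tells me none offers worthwhile retention. Violent shaking could erase differences and still water could exaggerate them, but ordinary shaking, shared by all coupons, makes a fair comparison.

Spacing will alter surface area and how the droplet spreads, though that is part of the effect I want, and the dose is fixed. Overnight desiccation should be ample for a small spot, with little gained by drying longer.

Octenidine is cationic, so some may stick to the vessel. At trace concentrations that could dominate, but with 300 micrograms present I expect a small loss, similar across spacings and unlikely to reorder them. Sampling losses are already corrected, and six coupons each should reveal a practically important difference.

I will run the plan as written. I am fairly confident it will show whether spacing meaningfully changes wash-off under these conditions.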